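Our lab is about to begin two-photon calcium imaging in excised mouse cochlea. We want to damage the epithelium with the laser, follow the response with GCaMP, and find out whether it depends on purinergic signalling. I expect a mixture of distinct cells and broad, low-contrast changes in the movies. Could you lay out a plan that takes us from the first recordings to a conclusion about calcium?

Start by damaging cochleae that contain no indicator. This preparation can brighten on its own, both spontaneously and after ablation, and the source of that light is uncertain. The damage response runs for about a minute, much as averaged GCaMP responses do. The purinergic blocker PPADS also reduces the intrinsic activity, so a plausible time course and a drug effect together still won't prove calcium.

1. Use about three indicator-free animals of your experimental age, and ablate several sites at the settings you intend to keep. There is little evidence from wholly indicator-free mice, so your own measurement matters. The brightening appears at 920 nm with GCaMP6f settings, but its importance may differ with your optics or a brighter indicator.

2. Put those movies through your normal analysis. Compare their raw fluorescence changes with those from identically damaged GCaMP tissue, since dividing by different resting levels would distort the comparison.

3. Immunostain the GCaMP tissue for GFP. On standard-deviation projections, draw one set of regions for expressing cells and another for diffuse patches. This gives you separate traces, although intrinsic light may remain in the cellular ones.

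4. Make the drug comparison inside each cochlea, because pooling animals can conceal it. Make one lesion without drug, then a second in 100 µM PPADS at a fresh site tens of microns apical to the first. Give other cochleae both lesions without drug. Examine immediate and later activity separately, as the effect on intrinsic brightening isn't established for the immediate response, or for adults specifically.

5. Repeat the first two steps if you change the age, optics or preparation.

You can accept bright transients that follow expressing cells while equally damaged non-expressing neighbours stay flat. For the broad, weak signals, go by the control. If it shows negligible brightening, analyse as usual. Otherwise, run indicator-free tissue in every condition, including PPADS, and report as calcium only the clear excess in verified expressing cells.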